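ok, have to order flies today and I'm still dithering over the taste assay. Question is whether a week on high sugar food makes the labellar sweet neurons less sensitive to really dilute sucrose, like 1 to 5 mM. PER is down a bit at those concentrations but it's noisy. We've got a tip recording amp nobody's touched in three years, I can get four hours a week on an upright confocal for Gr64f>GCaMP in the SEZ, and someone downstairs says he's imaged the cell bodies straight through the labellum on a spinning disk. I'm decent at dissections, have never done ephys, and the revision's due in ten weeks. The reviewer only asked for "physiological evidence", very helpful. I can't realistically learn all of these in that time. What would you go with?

I'd go with Gr64f>GCaMP in the SEZ. It uses your dissection skills, it's an accepted readout, and four hours a week should get you four or five flies. Order Gr64f-GAL4 and UAS-GCaMP6s today, or borrow a combined stock, since shipping, crossing and the diet could eat five weeks. Practice on any GFP flies meanwhile.

Aim for 10 to 12 flies per diet, interleaved, with age, sex and starvation matched to your PER. Give water, then 1, 2, 5, 20 and 100 mM sucrose, for about five seconds each, rinsing and waiting two minutes between. Open the pinhole, image one plane at 4 Hz or faster, and wax the proboscis extended. Mount flies before your slot starts. Measure the labeled terminals as one region, since pooling axons may help resolve weak responses.

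The main risk is that 1 to 5 mM barely registers, so test controls first. If 5 mM is indistinguishable from water after averaging repeats, switch to tip recording, provided someone can teach you. Use L-type sensilla with 30 mM tricholine citrate as the electrolyte. Spikes are the most direct measure of sensitivity, so check now that the amp works. Diet could alter terminal calcium and firing independently, so with imaging alone, report "sucrose responses at sweet neuron terminals".

I'd choose imaging through the labellum only if your neighbor can show you dilute sucrose responses and will run it with you.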